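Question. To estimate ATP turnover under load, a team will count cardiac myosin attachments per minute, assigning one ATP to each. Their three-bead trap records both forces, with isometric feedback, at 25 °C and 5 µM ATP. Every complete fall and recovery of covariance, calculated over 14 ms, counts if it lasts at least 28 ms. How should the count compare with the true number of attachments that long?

Model answer. Counting cycles of an indicator works only if it resets once per real event. Extra resets make a single event count repeatedly.

Under feedback, covariance can recover fleetingly while cardiac myosin is still bound. At low ATP, attachments are long enough that their pieces will often pass the cutoff. The count is therefore liable to be high, by an unknown amount, crediting the motor with ATP it never used.

The team should merge first and count afterwards. Any gap that is both briefer than 28 ms, twice the window, and without a return of motor-bead force to baseline should be closed. They should then apply the duration cutoff, confirm on the force trace that load continues through the closed gaps, and report counts with and without merging.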